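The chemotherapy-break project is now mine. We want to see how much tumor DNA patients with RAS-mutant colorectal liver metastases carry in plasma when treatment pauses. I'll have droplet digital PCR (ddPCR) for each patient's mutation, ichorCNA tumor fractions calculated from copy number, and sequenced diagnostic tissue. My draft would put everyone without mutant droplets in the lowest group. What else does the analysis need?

Some ddPCR-negative plasma from RAS/BRAF-mutant colorectal liver metastases scores above 5% by ichorCNA. Missed tumor DNA is the leading explanation rather than a proven one, but it is reason enough to change my grouping.

I can't simply trust every score instead. Some datasets sit near 5% at low burden, while many go right down, so my first job is finding which kind I have. I'll sequence known low-burden patients beside a few healthy donors outside our reference panel, since donors alone could flatter the assay. Then I'll plot scores against positive ddPCR fractions and zoom in below 5%. A shelf means those values are unquantifiable. A continuing slope means no 5% floor. I won't call anyone tumor-free for scoring zero.

For negatives well clear of the floor, exp(−300 × nanograms assayed × expected allele fraction) gives my chance of having pipetted no mutant molecules. If that's appreciable, I'll rerun with more DNA. Then I'll look for the tissue's copy number pattern or a second mutation. I'll group matches as likely ddPCR misses and keep the others separate as unresolved.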